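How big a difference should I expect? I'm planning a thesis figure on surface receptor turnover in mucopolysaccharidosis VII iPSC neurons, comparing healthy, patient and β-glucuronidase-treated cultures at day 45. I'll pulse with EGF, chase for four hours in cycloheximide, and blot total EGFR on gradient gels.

Best answer: People will warn that new synthesis can mask receptor loss, but your cycloheximide deals with that. Notice instead that your figure is about turnover in general and your measurement follows a single protein. A shared disposal system can fail for some of its inputs only, because each has its own sequence of steps for getting there.

With EGFR as your input, expect possibly no difference at all. Your figure would then suggest healthy turnover and an ineffective enzyme. Yet such neurons can leave the coxsackievirus and adenovirus receptor (CAR) essentially untouched when healthy ones lose over half, and enzyme restores that loss. The evidence is narrow, and CAR's lipid-raft entry is an unconfirmed explanation.

Give the figure a CAR panel with the same three groups, still in neurons, because progenitors don't show the defect. Apply recombinant canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C, move to ligand-free medium at 37°C, and sample at 0, 0.5 and 2 hours. Adjust dose and timing until healthy neurons show obvious loss, then plot each receptor against its own baseline.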